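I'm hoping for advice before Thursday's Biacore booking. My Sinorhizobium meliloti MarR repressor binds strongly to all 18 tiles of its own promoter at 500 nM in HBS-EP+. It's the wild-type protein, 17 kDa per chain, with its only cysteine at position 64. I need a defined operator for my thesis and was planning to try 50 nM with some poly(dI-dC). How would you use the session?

Pre-reduce an aliquot and rerun the same tiles at 500 nM, with fresh 1 mM DTT in both the running buffer and the sample. Cys64 could be coupling dimers together, adding mass that obscures sequence preference. Hold off on competitor, extra salt and dilution, since none breaks disulfides and 50 nM might miss a weak operator. If just a few tiles remain positive, map those and keep DTT in future screens. There is little precedent to say how likely this is, so also run treated and untreated aliquots on a nonreducing gel.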